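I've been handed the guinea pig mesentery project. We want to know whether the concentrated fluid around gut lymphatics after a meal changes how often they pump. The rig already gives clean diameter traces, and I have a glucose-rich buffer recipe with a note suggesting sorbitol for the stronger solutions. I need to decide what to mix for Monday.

Sorbitol itself slows rat diaphragmatic lymphatics, so I couldn't safely attribute slowing here to osmolarity. I'll use mannitol, though it needs checking in guinea pig. First I'll compare our glucose with about 5 mM and pick a non-suppressive level. Then I'll swap some glucose for mannitol at equal osmolarity and time how long frequency matches glucose-only vessels. Rat diaphragm allows only about 20 minutes. My baseline and challenge must both fit within whatever window I find, so I'll equilibrate without mannitol.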